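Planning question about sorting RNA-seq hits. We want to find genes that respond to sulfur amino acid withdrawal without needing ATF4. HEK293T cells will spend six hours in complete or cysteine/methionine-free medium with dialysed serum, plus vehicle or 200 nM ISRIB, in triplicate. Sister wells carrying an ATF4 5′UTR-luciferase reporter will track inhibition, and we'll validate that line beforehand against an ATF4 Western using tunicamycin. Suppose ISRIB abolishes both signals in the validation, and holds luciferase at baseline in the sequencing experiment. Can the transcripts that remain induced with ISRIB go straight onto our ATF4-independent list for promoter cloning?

The inference requires ISRIB to prevent ATF4 induction during starvation itself. A dose of 200 nM is ordinarily near saturating, so underdosing is a small concern. However, ISRIB works by stabilising active eIF2B, and enough phosphorylated eIF2α overwhelms it. Success against tunicamycin need not transfer to complete cysteine and methionine withdrawal, which could drive strong, sustained GCN2 activity.

The sister wells appear to cover that gap, but only if luciferase faithfully tracks ATF4 in starved cells. Cellular protein contains tens of millimolar methionine residues, so doubling daily consumes on the order of a millimolar per hour. The free pool is a fraction of a millimolar, and dialysed serum supplies almost none. For most of the six hours, translation will therefore depend on recycled amino acids and run well below normal.

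Ordinary luciferase lasts for hours, so its signal combines leftover enzyme with this restricted new synthesis. A fivefold preference for the ATF4 leader multiplied by a fivefold fall in overall output would read as baseline. Endogenous ATF4 faces the same shortage, but its mRNA can be induced and its normally rapid degradation can slow, neither of which a 5′UTR reporter captures. A clear luciferase rise in starved vehicle wells would show that ISRIB had some effect, without proving that ATF4 activity was eliminated. Basal ATF4 also remains available to cooperate with other induced factors.

There is thus a substantial risk, though no certainty, that true ATF4 targets will stay induced beside a flat reporter. The surviving transcripts should not go straight onto the cloning list. Treat them as ISRIB-resistant candidates, and clone only those still induced by qPCR after the same six-hour withdrawal in verified ATF4 knockout cells.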